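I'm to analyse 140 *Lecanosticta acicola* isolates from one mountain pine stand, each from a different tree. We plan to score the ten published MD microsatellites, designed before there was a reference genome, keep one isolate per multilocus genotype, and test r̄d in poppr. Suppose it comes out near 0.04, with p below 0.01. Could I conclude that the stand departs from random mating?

The usual objection is that repeated clones inflate the index, but we will count each genotype only once.

I'm less sure of the columns. I would be treating ten measurements as separate things, although whoever chose them couldn't see where they came from. Whenever two measurements read the same underlying thing, they agree automatically. A test that shuffles them separately destroys that agreement, and then reports the original data as remarkable.

Here the measurements are PCR products, and two products from one stretch of DNA pass through meiosis together however freely the fungus mates. That pushes r̄d upward. Ten equally variable markers make 45 pairs, so two perfectly redundant pairs would add about 0.04. This is only arithmetic, and incomplete association would add less, but it could be my whole signal. I might call a sexual population partly clonal.

For this panel the positions are known. In the reference assembly, MD11 lies inside MD1, and MD6 overlaps MD10 by 66 nucleotides. I have at most eight independent loci, so the supposed result wouldn't settle the question.

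I'll keep one marker from each pair, choosing on scoring reliability, then completeness, then diversity. From those eight I'll redefine genotypes, check that the accumulation curve levels off, clone-correct, and run `ia` with 999 permutations. Then I'll repeat with the other member of each pair. If significance needs both members present, I'll put it down to redundant markers.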